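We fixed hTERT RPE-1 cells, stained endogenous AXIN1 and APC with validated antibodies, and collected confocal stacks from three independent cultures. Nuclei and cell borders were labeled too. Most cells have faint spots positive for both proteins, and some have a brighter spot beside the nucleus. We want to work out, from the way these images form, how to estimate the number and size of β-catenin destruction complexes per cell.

The cells are RPE-1, which were immortalized with telomerase and carry no adenoviral E1B-55k. In HEK293 cells, that protein can gather endogenous AXIN1 and APC into a large perinuclear aggregate that needs separate scoring. Labs differ in how clearly they see it, so anyone using HEK293 should check by co-staining. Here that source is absent, and lying beside the nucleus is no reason to reject a spot. Ordinary object colocalization applies.

1. Each channel records fluorescence blurred by the optics, plus background and noise. Estimate background from controls without primary antibody, check bleed-through with single stains, and align the channels using multicolor beads.

2. A local concentration of protein produces a peak above the diffuse signal. Segment these peaks in three dimensions, keeping settings fixed across cultures, and assign them to cells.

3. An assembly containing both proteins produces coincident peaks. Choose a matching distance from the resolution and registration error, then count the AXIN1 spots with an APC partner. Call this count M, and include the perinuclear spots.

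4. Unrelated spots sometimes coincide. If B APC spots lie randomly in cytoplasmic volume V, and v is the matching volume around a spot, the probability of at least one accidental partner is p = 1 − exp(−Bv/V).

5. Of A AXIN1 spots, suppose T have true partners. The others match by chance, so M ≈ T + (A − T)p. Rearranging gives T ≈ (M − Ap)/(1 − p). If spot density is uneven, estimate p by shuffling positions locally.

6. Blur enlarges every object. Compare each spot's width with that of subresolution beads, and report spots of similar width as unresolved.

7. Cells in one culture share their handling, so summarize counts and sizes by culture.

Report the results as detectable candidate complexes, since smaller native assemblies may contribute only diffuse signal.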